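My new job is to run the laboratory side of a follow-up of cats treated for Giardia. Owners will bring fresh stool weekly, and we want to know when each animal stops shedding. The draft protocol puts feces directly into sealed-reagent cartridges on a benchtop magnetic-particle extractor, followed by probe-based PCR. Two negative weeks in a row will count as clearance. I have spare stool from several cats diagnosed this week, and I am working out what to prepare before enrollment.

Cat stool extracted directly on magnetic particles can inhibit PCR almost every time, even when it is well formed. Light shedding could therefore look like clearance to me.

I will try removing lipids before lysis. Working in the hood with chloroform-resistant tubes, I will shake 100 mg of homogenized stool hard in 1 mL of chloroform:methanol (2:1) for 30 seconds, vortex for 10, and centrifuge for 5 minutes at 2,000 rpm. Both liquid layers go into halogenated waste. All solids, including the interface, get dried at 40°C for at least 10 minutes, until no solvent remains, and then extracted.

My instinct is to fear losing DNA, but it barely dissolves in this mixture. I might gain three or four cycles, though that is unproven on our extractor, so I will process my spare positives both ways. I will spike reactions with foreign control DNA and calculate ΔCt as extract Ct minus that run's mean water Ct. If washing lowers ΔCt and Giardia appears at least as early, I will adopt it. Any negative with ΔCt still above 1 gets diluted or repurified and retested.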